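In angular surface plasmon resonance scans of bacterial biofilms a few micrometres thick, the resonance angle falls for about eight hours after you add coated ceria-silica nanoparticles, whether they are cationic, anionic or near-neutral. A short run judged by angle therefore misses their differences. Only later do cationic particles lift the angle about 2° above its pre-injection baseline, while the others return to baseline.

Use reflectivity at the dip minimum as your early readout. With cationic particles it rises while the angle is still falling, eventually gaining roughly 0.3. With the others it stays flat.

The plasmon senses only the bottom 300–400 nm, so flat reflectivity does not exclude particles higher up. The rise likely comes from particles scattering or absorbing light at the base, although biofilm restructuring could also produce it. The angle drop likely reflects structural change at the base, possibly loosening or partial detachment.

Record full scans during growth, and inject once the signals plateau. Workable conditions are 100 μg/mL particles, 37°C and 50 μL/min. Fit each dip for its angle θ and minimum reflectivity R, without rescaling away depth changes. Calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), where t₀ is the injection time. Subtract a particle-free control, because growth alone changes both.

Do not depend on the waveguide peak. It is faint and can vanish as the total internal reflection edge rounds, and rounding also happens without particles.

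Confocal imaging is a workable supporting measurement. After two days, expect cationic particles at every depth, and weaker fluorescence from the others, mainly in the upper and middle layers. This is not a like-for-like comparison when amine-reactive dye is added after coating, because particles with capped amines may carry less dye.

To claim early arrival at the base or rank batches by penetration, first run cationic, anionic and particle-free channels together, using particles of calibrated brightness, and image them hydrated at 3–4 hours. If ΔR tracks the amount at the base, its size and speed are the first things to try for ranking batches of similar size, composition and concentration.

This pattern holds for day-old Staphylococcus aureus ATCC 25923 biofilms on gold and roughly 190 nm particles coated with polyethyleneimine or its succinylated or acetylated forms. Check before relying on it with other species or particles, especially smaller or plain silica ones that scatter weakly. The angle still distinguishes the cationic particles in long runs.

By default, read a sustained rise in reflectivity as an early sign of strong interaction, and do not take an early angle drop as failed penetration. Continue for 24–48 hours, and look for a late angle rise to support accumulation at the base.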